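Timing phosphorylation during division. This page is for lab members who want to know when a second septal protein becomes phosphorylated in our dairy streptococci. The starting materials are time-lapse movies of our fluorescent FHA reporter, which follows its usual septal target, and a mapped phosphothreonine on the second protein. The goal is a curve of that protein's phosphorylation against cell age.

The usual shortcut is to exchange the proteins' phosphosite motifs and start filming. However, the reporter may stay with its old target, giving you the wrong protein's curve. Establish the signal's source first.

1. Change each phosphorylated threonine to alanine, because location cannot distinguish two septal proteins. Check morphology in your filming medium, since defects distort timing.
2. Model the reporter with both whole phosphoproteins. Look for target-specific contacts beyond the motif, which a swap leaves behind.
3. Mutate those contacts in substrate, reporter, and both, because predictions need testing from each side. Check phosphorylation, reporter level, and aggregation, which can each explain dimming.
4. Compare FHA domains with different preferences. If all follow the old target, its phosphosite may be the most abundant or accessible.
5. Screen other domains, or transfer the contact surface with the motif, in cells lacking the old phosphosite. Neither route is proven, and removing one target need not reveal another.
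6. Build the curve only from signal requiring the kinase and the new threonine. Recheck with the old site restored, because it may reclaim the reporter.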